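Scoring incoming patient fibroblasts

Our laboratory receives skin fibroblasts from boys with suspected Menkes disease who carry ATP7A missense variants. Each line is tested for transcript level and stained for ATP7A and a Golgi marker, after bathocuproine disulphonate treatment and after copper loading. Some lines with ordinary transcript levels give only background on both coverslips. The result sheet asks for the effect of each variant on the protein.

Entering "protein absent" would mislabel any line whose ATP7A is plentiful but scattered. Our staining shows the protein well only when it collects in the Golgi.

1. Enter "unresolved" for now. With normal RNA, dispersal is the first suspicion, although the evidence for that is limited.
2. Always run a Western blot with equally loaded healthy and ATP7A-deleted controls, because it measures amount regardless of location. If the band is normal, enter "present, not concentrated in the Golgi".
3. For a weak or missing band, recheck transcript quantity and sequence RT-PCR products across the variant exon. Exon skipping can hide behind a normal RNA total.
4. If that RNA is sound, blot cultures grown at 30 °C and 37 °C together. A gain at 30 °C supports misfolding.
5. Assess activity separately by expressing the cDNA in Ccc2-deficient yeast, checking expression and iron-limited growth. Rescue says nothing about splicing in the patient.
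6. Leave the protein's destination unstated unless fractionation or surface labelling has identified it, since a blank image cannot.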